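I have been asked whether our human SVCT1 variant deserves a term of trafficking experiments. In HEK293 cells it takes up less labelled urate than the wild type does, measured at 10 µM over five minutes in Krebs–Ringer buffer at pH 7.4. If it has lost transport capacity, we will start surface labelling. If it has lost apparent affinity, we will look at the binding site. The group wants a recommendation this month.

Tracer uptake gives only Vmax/Km, so this decision needs saturation curves, and millimolar urate dissolves poorly at neutral pH. I can reach 1.5 mM at pH 10. Allowing for dianion and cell stress would suggest losing over half the signal, but that reasoning fails for SVCT1. I expect essentially full wild-type uptake over five minutes.

That expectation rests on few replicates, and our variant could differ. For each construct, I will compare mock-subtracted clearance of 10 µM urate at pH 7.4 and pH 10 (20 mM CAPS, sodium matched), within the linear period. Clearance is counts/mg protein/min divided by counts/µL medium.

If both ratios are near one with tight confidence intervals, and the cells stay intact, I will run the alkaline series, multiply clearance by concentration, and fit v = Vmax × S/(Km + S). Otherwise I can report only neutral clearance.

A clearly lower Vmax would favour surface labelling. My recommendation must say that these are pH 10 constants, and that a Km near my top concentration may leave the question unresolved.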